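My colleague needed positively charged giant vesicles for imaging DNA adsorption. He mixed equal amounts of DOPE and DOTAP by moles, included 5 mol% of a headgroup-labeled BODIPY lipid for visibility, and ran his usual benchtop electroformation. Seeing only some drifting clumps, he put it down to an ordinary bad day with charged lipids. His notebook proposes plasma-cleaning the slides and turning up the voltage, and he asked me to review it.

Those changes are unlikely to suffice unless he also chills the chamber. He should hold it at 3 ± 1 °C for the full three-hour swelling and tune the voltage upward only under those conditions. His oversight was treating the label as a passive marker. Unlabeled DOPE/DOTAP is lamellar on the bench, but this much aromatic dye encourages bridges between bilayers, which probably obstruct swelling. Cold keeps the whole mixture lamellar. The fix rests on experience more than on a proven mechanism, so a matched room-temperature control is worthwhile.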